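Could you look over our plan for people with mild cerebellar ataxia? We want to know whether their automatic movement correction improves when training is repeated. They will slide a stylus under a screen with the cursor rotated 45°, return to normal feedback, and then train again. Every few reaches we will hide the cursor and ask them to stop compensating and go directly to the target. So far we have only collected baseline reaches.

I would replace those occasional test reaches. Patients who remember where to aim will aim much further off target early in retraining, and any failure to switch that off will resemble improved recalibration. A tenth of an extra 20° gives a false gain of 2°.

Use a clamp, in which the cursor always travels 15° off target regardless of hand direction. Explain this, and ask patients to ignore it and reach for the target. Run 80–100 four-target cycles per exposure, ending with ten no-feedback cycles after identical pauses. Check that reaction times stay steady and patients deny re-aiming.

Between exposures, reverse the clamp until median hand angle remains within 5° of the target for six cycles. Then give at least thirty cycles of accurate feedback, checking for rebound after one-minute breaks.

That feedback can itself lower later aftereffects by a few degrees, so include comparable patients who receive matched accurate-feedback practice before their first clamp. Judge any decline against them, using two-sided tests and windows fixed in advance.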